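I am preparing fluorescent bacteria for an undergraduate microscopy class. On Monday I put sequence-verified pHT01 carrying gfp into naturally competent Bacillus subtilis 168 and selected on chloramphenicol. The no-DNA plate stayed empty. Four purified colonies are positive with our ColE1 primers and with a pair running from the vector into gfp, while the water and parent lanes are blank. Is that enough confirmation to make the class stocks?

It is enough. The question to ask of such a screen is whether the recipient shares substantial sequence with the vector. The protease-deficient strains WB800 and WB800N do, because an old pBR322-derived plasmid sits in their chromosomes. There, a ColE1 band can come from the host itself, and incoming DNA can integrate by homology, so free plasmid has to be demonstrated directly.

You transformed 168, which never acquired that insertion. Its chromosome offers neither a template for your ColE1 primers nor a matching backbone for recombination. Growth under selection and the correct junction product, with clean controls, are the appropriate routine evidence here.

Pick two of the four clones, grow them in medium containing chloramphenicol, and store them in glycerol at −80 °C. Before the class, streak one out and rehearse the practical with and without IPTG. Use that run to choose an induction time and exposure that make the difference easy to see on the teaching microscopes. Keep the antibiotic in the students' cultures to maintain the plasmid.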